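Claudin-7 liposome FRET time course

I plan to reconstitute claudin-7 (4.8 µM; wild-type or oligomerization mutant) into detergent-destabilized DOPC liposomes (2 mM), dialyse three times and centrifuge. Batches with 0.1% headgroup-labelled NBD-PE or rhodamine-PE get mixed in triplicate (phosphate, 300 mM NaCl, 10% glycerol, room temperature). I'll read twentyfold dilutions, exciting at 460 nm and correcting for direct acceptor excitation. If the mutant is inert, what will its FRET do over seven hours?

NBD transfers energy to rhodamine only within roughly 10 nm, so a rising signal requires the two liposome populations to stay in contact or mix their lipids. Could they do that without functional claudin?

After twentyfold dilution you have about 100 µM lipid. Assuming 100 nm vesicles, that is roughly 1 nM liposomes, spaced about a micrometre apart. Collisions are brief, leaving a negligible fraction within range at any moment, and dilution disperses loose encounters from the stock. DOPC bilayers are strongly hydrated and barely fuse at room temperature in this buffer, which contains no fusogen. Both headgroup-labelled probes are anchored by two long acyl chains and exchange very slowly. Substantial residual detergent could speed mixing, but three dialyses should leave little of a dialysable one. None of these routes should contribute appreciably in seven hours.

The inert mutant's corrected FRET will therefore stay low and essentially flat, close to its time-zero value, providing the baseline against which any wild-type tethering will appear as a rise.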